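Monomeric StayGold labels need at least as much laser power as mNeonGreen in young zebrafish, although purified-protein figures suggest that these fluorescent proteins should need less. Nobody knows why. What I take from it is that a number established on one kind of sample can make another look deceptively similar.

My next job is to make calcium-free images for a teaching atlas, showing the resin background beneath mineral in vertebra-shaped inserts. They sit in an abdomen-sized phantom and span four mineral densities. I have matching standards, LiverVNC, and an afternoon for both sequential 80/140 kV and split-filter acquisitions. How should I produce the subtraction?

I would also be trusting a calibration from elsewhere, with its source's habits built in. Iodine is my purified protein, and calcium my embryo. Unlike the fish problem, this one has a known cause that I can switch off: the software applies iodine's size adjustment, which overshoots for calcium.

Left alone, it would keep about a fifth of the calcium in my sequential images, and I'd be labelling mineral as background. Split-filter images could turn solid black or white.

I mustn't guess the replacement ratio either, as a larger object can increase it in sequential mode and decrease it in split-filter mode. I'll scan the standards at 20 and 35 cm in both modes, fit low-energy against high-energy HU, and use each mode's abdominal slope. With the iodine correction off and fat and resin as bases, I'll look for agreement with a blank insert, which may itself read about 55 HU.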